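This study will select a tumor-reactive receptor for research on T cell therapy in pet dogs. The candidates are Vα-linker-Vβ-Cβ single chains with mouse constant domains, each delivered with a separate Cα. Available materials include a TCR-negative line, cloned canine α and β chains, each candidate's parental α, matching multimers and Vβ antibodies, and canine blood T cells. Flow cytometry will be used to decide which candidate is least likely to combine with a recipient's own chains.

Selection will rest on mispairing that persists under competition. Rescue by α alone will exclude no candidate, because an α lacking other partners exaggerates pairing.

Each candidate will be silenced by a CDR3α point mutation, verified to preserve surface expression with Cα while abolishing multimer binding. Both versions will be tested alone (A), with Cα (B), with α (C), with α and β (D), and with α and Cα, with and without β (E). We will use parental and several unrelated canine α chains, and a nonparental full-length β from another Vβ family.

The main endpoint will be binding restored to the silenced version by parental α despite competitors. This identifies Vα replacement, whereas an unsilenced construct can bind by borrowing Cα. We will also favor strong unsilenced binding in E and a low Vβ fluorescence index, (D − A)/(B − A). This index is unvalidated, so differences will be judged against replicate variation.

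The approach has limited support and may not transfer to dogs. We will therefore compare silenced construct plus parental α against silenced construct plus Cα in canine T cells. Passing will not establish safety.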